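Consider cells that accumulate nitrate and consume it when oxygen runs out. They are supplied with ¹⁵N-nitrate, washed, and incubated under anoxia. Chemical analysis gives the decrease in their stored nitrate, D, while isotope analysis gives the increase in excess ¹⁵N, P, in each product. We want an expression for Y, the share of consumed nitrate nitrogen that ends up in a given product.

Let loading add an amount A of tracer, with enrichment e, to a residue R of unlabeled nitrate. Neglecting natural abundance, the labeled fraction of the mixture is:

f = eA / (A + R)

Consuming D sends YD nitrogen atoms into the product. If the store is well mixed, a fraction f of them carry the label, so:

P = fYD, and therefore **Y = P / (fD)**.

The obvious ratio P/D thus equals fY. When R is similar to A, which can happen even after starvation, about half the nitrogen seems to vanish although every product is being assayed.

Because R is unknown, e cannot supply f. Measure ¹⁵N-nitrate over total nitrate in at least three extracts of washed, time-zero cells, and propagate its uncertainty. Since f cannot exceed e, using e gives only a lower bound on Y.

P counts atoms, so for N₂ it is excess ²⁹N₂ plus twice excess ³⁰N₂. We also treated f as constant, and any nitrate uptake during incubation calls for repeated measurements. Only 1 − ΣY remains for other sinks to explain.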